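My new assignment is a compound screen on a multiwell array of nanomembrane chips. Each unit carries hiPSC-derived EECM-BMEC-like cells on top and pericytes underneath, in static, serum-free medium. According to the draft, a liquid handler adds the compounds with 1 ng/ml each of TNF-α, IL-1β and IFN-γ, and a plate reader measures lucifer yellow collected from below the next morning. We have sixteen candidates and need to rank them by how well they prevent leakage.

The ranking needs a leaky barrier that still has its cells, and a plate reader cannot distinguish loose junctions from empty membrane. This endothelium is activated near 10 pg/ml of each cytokine, usually disrupted near 25, and loses cells by 50 to 100. The draft is therefore about forty times too strong, and good compounds could all look inactive. I cannot rely on pericytes to protect permeability.

My first array will contain no compounds. It will receive 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, always from above, for the same 18 hours I intend to use in the screen.

Next, I will interrupt the automation to view every live membrane completely under phase contrast, logging gaps as narrower or wider than one cell. Doing this before washing or fixing tells me that the holes are real.

Then comes an hour of dye passage, since appearance misses some leaks. I will compute Ps = Ct·V/(Ci·t·A) from collected concentration Ct, collected volume V, input concentration Ci, time t and membrane area A. Coated units without cells supply Pm for the correction 1/Pe = 1/Ps − 1/Pm.

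On a scale of 10⁻³ cm/min, I will score Pe up to 0.6 as tight, between 0.6 and 1.5 as leaky, and beyond that as disrupted, checking that untreated units read about 0.4. Units too ruined to assay stay in the tally, because dropping them hides damage.

Afterward, I will stain for ICAM-1, divide by that day's control signal, and count endothelial nuclei to separate activation from loss.

Finally, I will pick the dose that opens the barrier while retaining cells. I expect about 25 pg/ml, whereas trafficking work would call for 10. Those figures derive from only one line and platform, so the candidates stay in the freezer until our array confirms them.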